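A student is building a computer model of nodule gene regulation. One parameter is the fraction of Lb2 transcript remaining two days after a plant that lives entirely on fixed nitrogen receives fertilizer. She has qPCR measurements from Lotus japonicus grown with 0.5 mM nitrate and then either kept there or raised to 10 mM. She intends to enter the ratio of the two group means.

1. Does her ratio supply that parameter?

No, it compares high with low nitrate. Even 0.5 mM, which permits nodulation, can roughly halve Lb2 transcripts within two days.

2. How would the model go wrong?

With a halved baseline and the same endpoint, the fraction remaining doubles, so the model underpredicts repression.

3. What should she measure?

She should raise inoculated plants without nitrogen, apply 0, 0.5 or 10 mM nitrate for two days, and divide each group's expression by the 0 mM value. Simply halving her old ratio is unsafe because long exposure may act differently.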